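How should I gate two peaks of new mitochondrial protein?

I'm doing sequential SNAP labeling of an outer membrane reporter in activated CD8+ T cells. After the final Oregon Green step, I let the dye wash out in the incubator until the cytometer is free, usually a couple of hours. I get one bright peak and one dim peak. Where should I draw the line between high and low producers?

You can't assign production rates to those peaks yet. Nearly all activated CD8+ cells are labeled when the dye comes off. At 37°C, some then lose the signal through autophagy, beginning within roughly 30–60 minutes and forming a separate dim peak by about two hours. Your low producers may simply be fast at disposal, and even the standard half-hour rest can bias them downward.

Next time, finish labeling when the instrument is available. Do two or three cold washes, carry the tubes over on ice and run them right away. Bring tag-negative and freshly blocked cells to make sure leftover dye isn't dominating. The median minus the tag-negative median is your best measure of production.

To identify the dim peak, split off some cells straight after labeling and incubate them with 20 nM bafilomycin A or vehicle, reading at 30, 60 and 120 minutes. If the peak emerges only with incubation and is smaller with the drug, it represents clearance. Don't expect complete rescue. Your two-hour gate would then be useful for separating cells by turnover.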